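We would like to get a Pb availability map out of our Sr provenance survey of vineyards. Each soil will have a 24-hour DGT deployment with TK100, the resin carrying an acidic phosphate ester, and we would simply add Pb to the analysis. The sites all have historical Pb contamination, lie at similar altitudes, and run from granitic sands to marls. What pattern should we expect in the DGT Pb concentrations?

You would be carrying a reactive probe across samples that differ in their resistance to it. Whenever a probe can unlock the thing it measures, its readings combine what was already available with how easily each sample was disturbed. On a map, that second contribution can pass for real geography.

In your survey, the resin sheds protons, and the soils differ in how well they buffer them. I would expect raised Pb values generally, with the sands raised most. You could end up declaring a granite hotspot that is partly of the sampler's making. Nor would the marls be a safe baseline, since carbonate does not guarantee protection.

TK100 gives DGT Pb concentrations, and hence resupply ratios, around three to ten times those of Chelex. The excess is greatest in weakly buffered soil and probably reflects acid release of sorbed Pb. Carry on with TK100 for Sr provenance, but put a Chelex sampler on each soil under identical conditions and draw the Pb map from that. Mark any site with only a TK100 reading as an upper bound, because no single correction will suit both sand and marl.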